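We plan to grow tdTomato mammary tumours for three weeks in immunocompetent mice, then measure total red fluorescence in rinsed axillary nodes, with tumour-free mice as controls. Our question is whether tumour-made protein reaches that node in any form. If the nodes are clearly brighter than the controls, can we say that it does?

Yes. Your design resembles ones in which a label leaves its source and is credited to whatever catches it. In single-cell secretion assays, for example, drifting antibody sticks to other cells' capture particles and makes non-secretors look active. That misleads only when the conclusion depends on which cell made the label or holds it.

It would matter for scoring metastasis. Follicular dendritic cells collect tdTomato in nodes free of cancer cells and pass a CD45-negative rule, so that job needs CD21/35 and IgD staining to exclude them, and size-matched primaries.

You, however, are asking about protein in any form. The tumour is the only source of tdTomato, so reporter on those networks answers your question as well as reporter inside a cancer cell. Measure whole-node fluorescence as planned, with identical settings for controls, and report that tumour-derived protein reaches the node.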